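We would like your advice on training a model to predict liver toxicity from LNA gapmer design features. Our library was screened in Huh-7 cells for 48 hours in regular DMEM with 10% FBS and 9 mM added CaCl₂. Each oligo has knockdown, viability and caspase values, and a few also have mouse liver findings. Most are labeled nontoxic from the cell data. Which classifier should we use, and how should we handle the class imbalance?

Check the labels before choosing a classifier, because some of that imbalance may be false negatives. Regular DMEM lets Huh-7 cells run on glycolysis and tolerate mitochondrial injury. A hepatotoxic gapmer can then silence its target while scarcely affecting viability, and no reweighting will repair its label.

Retest the oligos with mouse findings first. Use DMEM without glucose, adding galactose to 10 mM, FBS to 10% and a further 9 mM CaCl₂, which makes the cells rely on mitochondria while preserving uptake. Run glucose plates alongside, with concentrations up to 2–3 µM. Compare exposures from two to five days, since toxicity may only be starting at 48 hours. Subtract background and normalize to oligo-free cells in the identical medium.

This calibration matters because the approach has little validation across gapmers. If untreated cultures remain healthy and toxic oligos separate from tolerated ones, fix the timing and thresholds, rescreen the library, and label by concentration-dependent responses in galactose.

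Then start with regularized logistic regression, holding related oligos out together. Validate against independent animal outcomes, as these labels can miss immune-mediated and mouse-specific toxicity.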